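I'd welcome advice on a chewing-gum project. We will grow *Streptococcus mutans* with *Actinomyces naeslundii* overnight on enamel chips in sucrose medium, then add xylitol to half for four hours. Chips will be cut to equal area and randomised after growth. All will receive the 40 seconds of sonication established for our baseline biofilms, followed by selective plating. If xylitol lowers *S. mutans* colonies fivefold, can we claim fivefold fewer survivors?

Many reviewers would ask about unequal starting biomass, but randomising equal chips after growth guards against that bias.

I would ask instead whether the thing you count has the same membership in both arms. When individuals are gathered into larger parcels, the number of parcels drops even if nobody is lost. In fish surveys, spotters probably log several distant schools as a single sighting, so sightings thin out with distance while the total of fish holds steady.

Your parcel is whatever fragment lands on the agar, and it yields one colony whether it holds two living cells or two hundred. If xylitol leaves bigger fragments, some or all of your fivefold drop could be cohesion mistaken for killing.

In pure *S. mutans* biofilms, four hours of xylitol or caffeine can produce just that resistance to sonication, apparently through a surface lectin that attaches stressed cells to existing glucans. A routine established without treatment then leaves large aggregates. For your mixed community, this remains a possibility to test.

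Take spare chips from both arms and give them 4, 8, 12 or 16 ten-second bursts, keeping them ice-cold. In three or more fields, divide the area of clumps by total cell area. Select the shortest routine that disperses the more resistant arm, check that control viability holds, and apply it to both.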